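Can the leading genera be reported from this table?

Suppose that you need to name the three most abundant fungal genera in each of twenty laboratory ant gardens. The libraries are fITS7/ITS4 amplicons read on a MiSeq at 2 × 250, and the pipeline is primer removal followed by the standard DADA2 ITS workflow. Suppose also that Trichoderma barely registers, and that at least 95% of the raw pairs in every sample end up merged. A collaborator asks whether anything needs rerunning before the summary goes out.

Nothing needs rerunning, and the read counts show why.

The standard workflow can lose a major genus in this kind of library. Trichoderma reads fall sharply in quality partway along, and their poor tails make nearly all the pairs fail filtering or merging. The remedy in that case is to process the raw reads with Trimmomatic SLIDINGWINDOW:5:20. However, losing an abundant genus this way leaves a large gap between a sample's raw and merged counts.

Here the gap is 5% at most. Even if every discarded pair belonged to one genus, those pairs would make up only a twentieth of the library. Filtering and merging cannot have hidden a dominant fungus, whatever the reason for the few losses.

Finish the analysis as usual.

1. Keep the existing primer removal and filtering. The usual filterAndTrim settings are truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Fixed-length truncation stays off because ITS2 varies in length.

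2. Build the sequence table from the denoised, merged pairs with makeSequenceTable.

3. Remove chimeras with removeBimeraDenovo, so that PCR artifacts are not counted as fungi.

4. Classify the remaining variants with assignTaxonomy and a fungal reference such as UNITE.

5. Add up the counts for each genus within each garden, and divide by that garden's total. Keep unassigned reads as their own category.

6. Rank the genera and give each one's percentage beside its name. Describe these as shares of ITS2 reads, and treat any genus with only a few percent as a minor member whose exact rank means little.

7. Attach the raw, filtered and merged counts for every garden, so that your collaborator can see how little was discarded.

Send out the summary of dominant genera from the existing run.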